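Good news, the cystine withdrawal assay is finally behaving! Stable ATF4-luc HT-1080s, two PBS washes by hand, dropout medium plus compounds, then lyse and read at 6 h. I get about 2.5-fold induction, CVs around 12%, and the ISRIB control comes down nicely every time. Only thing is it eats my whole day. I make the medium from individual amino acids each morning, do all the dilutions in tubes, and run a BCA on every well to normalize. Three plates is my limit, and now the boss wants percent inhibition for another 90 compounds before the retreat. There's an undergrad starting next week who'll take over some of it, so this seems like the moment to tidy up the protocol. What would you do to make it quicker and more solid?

Drop the BCA first, since at 6 h it probably adds more noise than it removes. Use an add-and-read luciferase reagent in white plates, and check only the hits for toxicity and luciferase inhibition.

Buy cystine-free DMEM, replacing any missing methionine and glutamine, or batch your own, and use one lot of dialysed serum. Prepare DMSO stock plates once, then dilute and wash with a multichannel. Keep both washes, because leftover cystine will shrink your window.

At one concentration, 90 compounds fit on two plates with eight wells each of fed, starved and ISRIB controls. Run them on three days, calculating reporter inhibition between each plate's starved and fed means, as your window is too narrow for single measurements.

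Blot ATF4 at 6 h for the controls and best hits, and report that separately. ISRIB can return the reporter to baseline yet only partly lower ATF4 protein under cysteine/methionine starvation, and possibly under cystine withdrawal alone.

Have the undergrad compare old and new protocols on control plates first, following a one-page checklist.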